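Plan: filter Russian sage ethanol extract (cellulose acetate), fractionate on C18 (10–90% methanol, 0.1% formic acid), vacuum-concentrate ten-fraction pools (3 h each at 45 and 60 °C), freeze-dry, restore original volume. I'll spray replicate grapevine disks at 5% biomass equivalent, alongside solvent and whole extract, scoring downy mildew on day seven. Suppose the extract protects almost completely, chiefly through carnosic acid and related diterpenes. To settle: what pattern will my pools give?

C18 separates mainly by hydrophobicity. Sugars and polar acids leave first, rosmarinic acid and flavonoid glycosides follow, and carnosic acid and its relatives elute at roughly 70–90% methanol. Restoring the original volume puts each compound back near its concentration in the extract, less handling losses.

Could those losses erase the activity? Cellulose acetate should bind little from ethanol, dilute formic acid tends to stabilise catechols, and 90% methanol is strong enough to elute these diterpenes. Six warm hours will probably oxidise some carnosic acid, but vacuum limits oxygen and evaporation cools the sample. The main products, carnosol and rosmanol-type compounds, are also phenolic diterpenes and likely to retain activity. With the extract protecting almost completely, partial loss should still leave an obvious effect.

I expect strong protection in one or a few late pools, with the best approaching the whole extract. Neighbouring pools may protect partly where the diterpenes are split between them. Early pools and most middle ones should sporulate much like the solvent control on day seven.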